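What does a scavenger actually remove? Botanists dose Arabidopsis buds repeatedly with iodide to lower hydrogen peroxide, but the superoxide signal in the petals rises too. The mechanism is unknown, and altered cell shapes could reflect either oxidant.

Honey researchers destroy peroxide with catalase and measure how much antibacterial activity disappears. The enzyme can also blunt methylglyoxal, a second antibacterial component, so the subtraction exaggerates peroxide's role. In each case, one treatment moves two things that bear on the outcome.

**Worked case**

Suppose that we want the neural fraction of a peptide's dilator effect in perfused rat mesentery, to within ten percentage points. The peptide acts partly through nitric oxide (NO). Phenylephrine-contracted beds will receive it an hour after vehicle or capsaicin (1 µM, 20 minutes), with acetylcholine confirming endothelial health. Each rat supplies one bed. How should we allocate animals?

The fraction comes from a subtraction, so any second pathway lost will be counted in it, however many replicates are run. Capsaicin stands where iodide and catalase stood, and endothelial NO is the unintended casualty. More rats would give a precise overestimate.

Here the mechanism is known. Capsaicin liberates the neuropeptide CGRP, which suppresses nearly all stimulated NO synthesis within an hour. Prostanoids substitute for it, so the acetylcholine check passes regardless.

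Allocate animals first to vehicle and capsaicin groups that both receive 10 µM indomethacin and at least 45 minutes of 100 µM nitro-L-arginine, at matched tone. Base the sample size on the variability of that difference, remembering that it omits any neural action requiring NO. Add a group with indomethacin alone to gauge the peptide's NO dependence. Finally, reserve companion beds for testing NO itself after capsaicin or vehicle, with 100 nM acetylcholine under indomethacin and 70 mM KCl. Without these groups, report only a "capsaicin-sensitive" fraction.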